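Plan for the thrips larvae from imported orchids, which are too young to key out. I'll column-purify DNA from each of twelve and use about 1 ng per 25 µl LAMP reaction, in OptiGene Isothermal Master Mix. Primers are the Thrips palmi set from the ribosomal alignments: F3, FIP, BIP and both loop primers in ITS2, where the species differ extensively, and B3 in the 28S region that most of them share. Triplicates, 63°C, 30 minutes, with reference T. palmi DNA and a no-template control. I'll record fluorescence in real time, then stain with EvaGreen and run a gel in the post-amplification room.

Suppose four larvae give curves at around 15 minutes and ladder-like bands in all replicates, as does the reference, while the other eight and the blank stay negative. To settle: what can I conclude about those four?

Let's start with what the reference tells us. It shows that the primers amplify T. palmi, but our larvae could be other species, and one primer sits in 28S sequence that most thrips share. Could that give us a false match? B3 is only an outer primer, which helps displace the first strand. The self-priming dumbbell and its exponential amplification depend on FIP and BIP recognising four sites, all in the divergent ITS2. Another species would have to match those well enough to amplify as quickly as the reference, and binding B3 does nothing to achieve that. An unsequenced close relative remains conceivable, but extensive ITS2 divergence makes it unlikely.

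Next, our larvae differ from the blank in having been through extraction and in containing insect and orchid material. Could we be seeing contamination or nonspecific amplification? A ladder alone wouldn't exclude either. However, contaminated reagents or primer artefacts should appear across the run or in scattered, usually late, wells. We have the same four larvae positive in every replicate at about 15 minutes, while eight similarly processed larvae and the blank stay negative. Transfer between specimens would have to deliver enough DNA to just those four to mimic the reference, which is a stretch. The fluorescence is also recorded before we open the tubes, so staining and gel handling cannot have created those curves.

Finally, being larvae doesn't matter, because they carry the same ribosomal sequences as adults, and 1 ng provides plenty of this multicopy target.

So we can identify those four as T. palmi with good confidence, and report that the sampled orchids carried it. If regulatory action requires a second method, we can sequence COI from the remaining extracts, and we should expect it to agree.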